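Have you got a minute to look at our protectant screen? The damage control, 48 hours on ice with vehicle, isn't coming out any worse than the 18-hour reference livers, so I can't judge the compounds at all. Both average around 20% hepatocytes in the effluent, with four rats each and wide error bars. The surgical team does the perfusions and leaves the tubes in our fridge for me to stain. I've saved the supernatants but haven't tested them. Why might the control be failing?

My best bet is that the 48-hour livers are more damaged, but the cell readout is hiding it. Ask the team when during perfusion they fill your tubes, and test your saved supernatants for ALT and AST, correcting for perfusate volume and liver weight. LDH also helps, but loses activity in the fridge or freezer. Clearly higher enzymes at 48 hours point to the first three causes below, while similar values point to the last two.

1. You're getting the first effluent. Severely injured livers can yield few intact hepatocytes at first and more later, so an early sample can make them look no worse, or even better. Ask the team to divert the first 100 ml, recirculate for a fixed time, such as three hours at 21 °C, and sample the reservoir before any fresh flush.

2. Cells are being lost before staining. Badly injured hepatocytes disintegrate while waiting, and the rest settle quickly. Compare collection and staining times, and look for debris or stringy clumps. Ask the team to mix before sampling and call you at collection, then spin gently and stain within an hour.

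3. The percentage is masking a difference. If other cells are also shed in greater numbers, hepatocytes can stay at 20% while their total rises. Add counting beads, report hepatocytes per gram too, and check that your gates include dead hepatocytes.

4. The perfusions differ. Poorly perfused regions release little, while warm ischemia or bubbles can damage the reference livers. Check the records for pressure, flow, patchy blanching and operator.

5. The storage times really give similar injury. High enzymes in both groups suggest a ceiling, plausible in saline or simple buffer, so shorten storage. If both are low, check that the vehicle isn't protective and that reperfusion is sufficient to reveal enzyme release, typically 60 minutes, oxygenated, at 37 °C.

Four rats per group can easily miss a moderate difference, so plot each animal against its enzymes and fridge time. Before testing more compounds, run fresh, 18-hour and 48-hour livers with identical vehicle and handling. Count the first and recirculated fractions separately to confirm which orders them correctly, and use their spread to size the screen. If counts still don't separate them, use enzyme release and bile output as your main endpoints, backed by blinded histology.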